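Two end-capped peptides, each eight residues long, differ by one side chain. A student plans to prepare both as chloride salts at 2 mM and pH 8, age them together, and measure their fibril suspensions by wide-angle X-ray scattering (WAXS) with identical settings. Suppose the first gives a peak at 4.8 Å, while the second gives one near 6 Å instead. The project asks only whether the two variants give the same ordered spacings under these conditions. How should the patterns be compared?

Compare the peak positions directly. Subtract the matching buffer background from each pattern, plot both against the scattering vector q, and convert each maximum to a spacing with d = 2π/q. A peak at 1.31 Å⁻¹ corresponds to 4.8 Å, and one at 1.05 Å⁻¹ corresponds to about 6 Å.

Such patterns need more care when they are used to assign secondary structure. Short, end-capped fragments of semenogelin I can form β-sheet fibrils that show a peak near 6 Å and no apparent strand reflection at 4.8 Å. A claim that the second variant had lost its β-sheets would therefore call for an amide I infrared spectrum of the same preparation.

This project, however, asks only whether the spacings match. The samples share their counterion, concentration, acidity and age, and a new peak at 6 Å is a difference whatever produces it. WAXS alone answers the question. Report both peak positions and conclude that the two variants give different ordered spacings under these conditions.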